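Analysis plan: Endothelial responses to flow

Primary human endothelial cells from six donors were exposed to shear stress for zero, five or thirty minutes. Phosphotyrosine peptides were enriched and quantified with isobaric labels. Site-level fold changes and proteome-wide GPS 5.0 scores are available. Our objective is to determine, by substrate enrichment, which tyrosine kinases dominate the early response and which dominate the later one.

The conventional first choice would be the 4% false-positive threshold. We will instead provisionally use 15%, because tightening these tyrosine models increases overlap between distantly related kinases, which would blur attribution at both times.

Before examining enrichment results, we will construct sets of known phosphotyrosines at 15%, 9% and 4%. A kinase will count as poorly resolved if its Jaccard index with any other, defined as intersection divided by union, is at least 0.5. The final threshold will be the one with the fewest such kinases that retains enough measured sites for testing. Remaining overlaps will be plotted by kinase family and reported as groups.

Concentration of top scores on well-studied sites is a possible but unconfirmed cause. We will stratify sites by number of database listings and compare kinase assignments per site at 4% between neighbouring strata using Kolmogorov-Smirnov tests. If overlap increases with stringency, we will recompute it without the most connected sites.

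Any additional predictor will be calibrated separately, and enriched kinases will be treated as candidates for validation.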